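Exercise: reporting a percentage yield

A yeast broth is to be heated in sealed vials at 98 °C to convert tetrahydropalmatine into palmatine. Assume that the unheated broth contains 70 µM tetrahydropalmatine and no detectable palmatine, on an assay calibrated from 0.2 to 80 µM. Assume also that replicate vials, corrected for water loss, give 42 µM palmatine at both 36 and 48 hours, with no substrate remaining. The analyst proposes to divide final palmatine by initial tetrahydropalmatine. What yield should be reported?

The proposed division is correct here. It misleads when broth contains product before heating, as yeast broth can, because that product is then credited to the heating step and a poor conversion can look nearly complete. The general expression for net yield is therefore (P − P0)/S0, where P is final product, P0 is initial product and S0 is initial substrate, all in molar units.

This broth starts with no detectable palmatine. With P0 negligible, the expression reduces to P/S0, which is 42/70, or 60%.

The reading is also a final one. At 98 °C, palmatine continues to form in yeast broth long after most tetrahydropalmatine has gone, so a 4-hour sample can show only a quarter of the eventual product. These samples, however, were drawn twelve hours apart and agree, which shows that palmatine has leveled off. The unaccounted 28 µM counts as loss under these conditions.

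The analyst should use the simple ratio as planned and report a yield of 60%.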